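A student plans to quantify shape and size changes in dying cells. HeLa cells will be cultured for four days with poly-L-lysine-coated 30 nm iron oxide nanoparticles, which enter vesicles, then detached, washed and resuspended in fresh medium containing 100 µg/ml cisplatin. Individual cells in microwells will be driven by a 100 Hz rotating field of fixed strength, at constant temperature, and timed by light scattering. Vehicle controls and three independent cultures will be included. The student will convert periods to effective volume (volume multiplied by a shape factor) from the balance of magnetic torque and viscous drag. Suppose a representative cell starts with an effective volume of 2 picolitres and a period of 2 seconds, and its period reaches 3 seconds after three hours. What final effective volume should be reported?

At steady rotation, magnetic torque balances viscous drag, which is proportional to viscosity, effective volume and angular speed. In a 100 Hz field, the cell turns far more slowly than the field does, and the average torque is essentially fixed by the field and the particle load. With constant temperature and torque, the period is therefore proportional to effective volume.

Loss of particles would also lengthen the period, but the cell would have to lose a third of its magnetic material in three hours to account for this change. Iron oxide held in vesicles dissolves over days to weeks, and expulsion is also slow on the scale of this recording. Blebs that remain attached do not remove any particles from the rotating body. Constant torque is thus a reasonable assumption.

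The final effective volume is 2 pL × (3 s ÷ 2 s), so the student should report **3 picolitres**, a 50% increase reflecting the combined change in size and shape.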